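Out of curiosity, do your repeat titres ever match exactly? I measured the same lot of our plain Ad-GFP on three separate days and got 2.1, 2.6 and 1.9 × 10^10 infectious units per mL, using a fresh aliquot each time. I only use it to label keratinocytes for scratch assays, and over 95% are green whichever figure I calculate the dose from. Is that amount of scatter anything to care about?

No, that scatter is nothing to care about, and repeat titres almost never match exactly. Your three values average 2.2 × 10^10 infectious units per mL with a coefficient of variation of about 16%, which is good agreement for a cell-based assay. Differences of up to twofold between days are common, because cell condition, serial dilution and counting all add noise.

I'd record 2.2 × 10^10 as the titre and use it for the whole lot. At a nominal MOI of 10, your lowest and highest measurements would put the dose at about 9 and 12. With over 95% of the keratinocytes green either way, there is no reason to titrate again.

For the scratch assays, just keep the volume of virus per cell and the interval between transduction and scratching the same. Carry on using fresh aliquots from the −80 °C freezer, and save a couple to run beside your next lot so that you can match the dose directly on your own cells.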